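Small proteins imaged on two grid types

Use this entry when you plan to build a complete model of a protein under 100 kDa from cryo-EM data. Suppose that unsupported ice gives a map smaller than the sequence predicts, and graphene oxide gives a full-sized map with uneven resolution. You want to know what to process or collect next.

1. Reopen the whole unsupported stack. For kinesin-binding protein, it conceals intact particles in orientations rare on graphene oxide. For other proteins, treat this as the first possibility to test.
2. Drop the dominant partial classes and redo 2D classification with more classes, so that minority shapes can emerge.
3. Save sharp, complete classes, including tiny ones, because rare views matter most.
4. If they add orientations, combine the intact particles from both grids to even out resolution.
5. If coverage remains poor, try tilting 30–35°, which sacrifices signal but can benefit small proteins.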